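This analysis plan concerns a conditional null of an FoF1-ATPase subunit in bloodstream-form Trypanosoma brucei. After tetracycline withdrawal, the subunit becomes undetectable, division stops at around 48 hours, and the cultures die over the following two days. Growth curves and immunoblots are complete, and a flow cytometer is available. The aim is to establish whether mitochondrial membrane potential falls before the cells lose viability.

The usual approach is live-cell TMRE staining, whose flaw is that it can miss partial ATPase loss. Spare capacity lets growing cells hold their potential with a small fraction of the enzyme. Such lines call for a sensitivity test with the ADP/ATP carrier inhibitor carboxyatractyloside, since oligomycin discriminates poorly.

Here, however, the cells stop dividing and die. No tolerated defect needs unmasking, and a drug sensitivity screen would require continued growth. We will therefore use TMRE directly.

1. We will split each of three independent cultures into flasks with and without tetracycline, washing both identically and keeping densities in the exponential range.
2. We will sample at 0, 12, 24, 36 and 48 hours, counting cells and saving material for subunit immunoblots.
3. We will stain equal cell numbers at one nonquenching TMRE concentration, holding time, temperature and instrument settings constant. A parallel aliquot treated with FCCP will define the depolarized background.
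4. We will include a spectrally compatible dead-cell stain, record the viable fraction, and take median TMRE fluorescence from intact single cells. Scatter will be inspected for changes in cell size.
5. We will subtract each sample's FCCP median, then divide the depleted culture's corrected signal by that of its matched control.
6. We will report these ratios with confidence intervals at each time, treating the independent culture as the replicate, and plot viability alongside them.
7. We will check loss of FoF1 monomers and dimers by blue native immunoblotting at the early time points.

A decline in TMRE among intact cells, while viability remains near control levels, will support depolarization preceding death. If both fall within the same interval, we will sample that interval more closely before assigning an order. Later samples from dying cultures will not be used to infer cause.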